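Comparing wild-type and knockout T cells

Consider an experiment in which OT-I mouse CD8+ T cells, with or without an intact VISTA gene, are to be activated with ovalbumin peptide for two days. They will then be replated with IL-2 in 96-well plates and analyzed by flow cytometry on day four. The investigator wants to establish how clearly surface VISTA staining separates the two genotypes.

Replate both genotypes at 3 × 10⁶ live cells/mL, for example 6 × 10⁵ in 200 µL. Such cultures hold their surface VISTA for at least 72 hours. A conventional, thinner split removes it within 24 hours, and wild-type cells can then stain like knockouts. Spent medium may contribute to the effect, although this is unproven, so retain some and restain a day after any wash or feed. Confirm that live wild-type cells stain above an isotype control, and make the comparison from dense wells.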